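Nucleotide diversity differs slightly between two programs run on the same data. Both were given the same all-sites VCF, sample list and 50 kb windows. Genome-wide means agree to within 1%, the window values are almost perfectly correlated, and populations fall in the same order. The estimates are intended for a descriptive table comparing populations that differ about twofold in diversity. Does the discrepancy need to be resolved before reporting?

No. A 1% discrepancy is negligible beside a twofold difference between populations, and the matching window values and rankings show that your conclusions don't depend on the program.

Small differences like this usually come from conventions, such as how missing genotypes enter the denominator, whether multiallelic sites are counted, and how windows are averaged. You don't need to establish which applies here.

For the table, I would do the following:

- Use one program for every population, preferably one that explicitly accounts for missing genotypes and invariant sites, as pixy does.
- Calculate genome-wide diversity as total pairwise differences divided by total comparisons, if those counts are available, so that sparsely covered windows don't get undue weight.
- Report two or three significant figures, with sample size and the number of callable sites. If you want confidence intervals, bootstrap over blocks longer than the range of linkage disequilibrium, because neighbouring windows may be correlated.
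- Give the program version, filters and window size in the methods, since filtering choices often move diversity by much more than 1%.

There is no need to present both sets of values. If you'd like to mention the check, it is enough to write, "Genome-wide estimates from a second program agreed to within 1%."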